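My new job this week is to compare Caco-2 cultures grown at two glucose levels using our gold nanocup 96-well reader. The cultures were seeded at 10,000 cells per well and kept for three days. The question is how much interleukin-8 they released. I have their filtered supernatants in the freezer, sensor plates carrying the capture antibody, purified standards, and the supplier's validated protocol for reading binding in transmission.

Seeing Caco-2 and nanocups together makes me consider whether the gold needs an adhesive coat. That matters when living cells must attach to the sensor, because sparse or poorly spread cells leave its thin sensing zone mostly empty. For that job I would try 100 µg/mL polyethyleneimine and 20,000 cells per well, checking against bare gold because outcomes vary between labs.

But my samples are filtered supernatants. No cell has to stick to this plate, and the antibody already brings the protein within sensing range. An extra charged polymer could obstruct the antibody or attract unrelated proteins. The original seeding density gives me no reason to regrow the cultures either.

I will follow the supplier's protocol. I will prepare standards and blanks in each matching medium, record baselines, add samples in replicate, and incubate and wash as directed. Then I will subtract the blank response and read concentrations from the standard curve, diluting and repeating anything above its range. Those concentrations are what I will compare between glucose levels.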